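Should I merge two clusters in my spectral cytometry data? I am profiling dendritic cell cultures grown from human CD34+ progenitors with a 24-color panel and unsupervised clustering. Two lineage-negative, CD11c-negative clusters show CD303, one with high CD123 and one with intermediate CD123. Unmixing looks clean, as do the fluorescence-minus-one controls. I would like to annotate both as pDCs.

Test the staining before merging. CD303 on the intermediate cluster may be largely nonspecific antibody binding, with CD64 the likely cause. Neither clean unmixing nor fluorescence-minus-one controls exclude this, and routine Fc blocking can leave it intact.

Split a sample. Stain half normally. Pretreat the rest with both purified human IgG and TruStain FcX, initially 2.5 µL apiece in 50 µL total, for 15 minutes at room temperature, then stain unwashed. With cyanine tandems, also test IgG plus monocyte blocker. If only the CD123-high cluster keeps CD303, label that cluster alone as pDCs.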